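A muscle physiologist would assume that buffer with glucose and amino acids feeds an isolated mouse muscle well enough. Yet stretching it there activates growth signalling without detectably raising protein synthesis. In complete culture medium both rise, possibly because it is richer, though the ingredient responsible is unknown.

I also read that mouse fecal bacteria kept in diluted fecal liquid show essentially no labeling of new DNA, probably because it cannot support replication. Mixing it equally with rich broth restores labeling. Both preparations look fed, and both withhold the activity being measured.

Now for my own job.

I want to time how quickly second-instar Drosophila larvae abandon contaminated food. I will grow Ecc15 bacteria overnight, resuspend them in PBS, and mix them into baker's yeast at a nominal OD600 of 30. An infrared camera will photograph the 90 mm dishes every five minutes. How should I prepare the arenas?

I too am moving cells out of their usual medium and expecting work from them. If the new surroundings lack something, that work can stop while the cells live on. Ecc15 is my muscle, the paste is my plausible buffer, and repelling larvae is the work. With a bare gel underneath, I would record almost no departures and might decide that larvae don't care.

The reading can't tell me where to supply the nutrients, but for Ecc15 this is known: the plate matters. Yeast paste alone is insufficient, apparently because the resting bacteria need fresh nutrients to restart metabolism. I will pour LB agar, rest each 100 µL patch on it for 30 minutes, add at least 40 larvae, and record for 2.5 hours alongside clean yeast on LB.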